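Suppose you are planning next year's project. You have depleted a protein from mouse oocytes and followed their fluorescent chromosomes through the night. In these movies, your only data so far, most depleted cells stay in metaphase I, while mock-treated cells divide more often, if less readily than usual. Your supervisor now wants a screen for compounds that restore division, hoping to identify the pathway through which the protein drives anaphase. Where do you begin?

Begin by asking whether the arrest happens without filming. Depletion could make oocytes vulnerable to imaging, which identically filmed controls cannot cancel, and those weak controls already hint at stress. Your screen might simply find compounds that protect against light.

So split both depleted and mock oocytes between microscope and incubator, keeping everything else matched. Count polar bodies at the same time, verify segregation on spreads, and compare the two gaps in division. Only the gap remaining without imaging belongs to depletion itself. Build your screen on that, if it exists.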